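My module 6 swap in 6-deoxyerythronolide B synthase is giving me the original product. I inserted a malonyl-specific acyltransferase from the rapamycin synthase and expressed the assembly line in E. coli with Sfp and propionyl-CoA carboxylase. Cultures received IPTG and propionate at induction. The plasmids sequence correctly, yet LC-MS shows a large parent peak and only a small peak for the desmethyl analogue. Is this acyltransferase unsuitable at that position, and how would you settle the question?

You cannot tell yet. Your feed builds up methylmalonyl-CoA, but native malonyl-CoA runs low, especially once growth stops. A functional malonyl-specific domain can give exactly that chromatogram, so test it with its substrate replenished.

First, integrate Rhizobium trifolii matC and matB at a neutral site under lacUV5. They bring malonate into the cell and attach it to CoA, and feeding achieves little without them.

Next, grow the new and original hosts in rich defined medium to an OD600 of 0.6. Cool them to 18 °C and add 0.1 mM IPTG and 20 mM propionate, which your remaining modules require. Split each culture, give one half 20 mM neutralized sodium malonate, and extract after six days.

Quantify both macrolactones and their molar ratio. Look for a higher desmethyl titre that depends on both matBC and malonate, and base your verdict on that culture. The balance can change more than a hundredfold, although experience with different domains is sparse. If yours hardly changes, confirm by LC-MS that malonyl-CoA went up before pursuing misfolding or gatekeeping.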